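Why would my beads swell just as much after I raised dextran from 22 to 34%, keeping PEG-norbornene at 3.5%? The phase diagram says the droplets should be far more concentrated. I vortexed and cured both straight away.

My best bet is that they swell alike because both contain 3.5% PEG overall. The phase diagram describes equilibrium, but vortexing seems to partly homogenize the phases, so with an immediate cure, polymer content follows overall PEG rather than the predicted droplet concentration.

For denser beads, raise the PEG. The response is less than proportional, so space batches widely, such as 2.2, 3.5 and 5.3%, keeping the thiol-to-norbornene ratio fixed and the dextran phase in excess. Make sure the dextran is fully dissolved, dispense it by weight, and keep the delay before curing short and constant. Standing for over half an hour can also give denser beads, but by an hour you may recover very few.

It also matters how you define swelling. A concentrated bead can expand as much on washing as a dilute one while still ending up denser. Compare wet and dry mass of water-washed, identically packed pellets, then plot solids against overall PEG and interpolate to your target.

Cross-linker partitioning may contribute too. A small dithiol may spread across both phases, so as the dextran phase grows, less is left with the PEG and the beads can even soften. Measure stiffness, and try 1, 1.5 and 2 times your usual cross-linker, or use a PEG-dithiol of a few kDa, which follows the PEG phase.

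The mixing explanation isn't certain, so also centrifuge an uncured sample of each formulation until the layers are clear. With nearly all the PEG in the top layer, its concentration is roughly 3.5% divided by that layer's volume fraction. Similar layer volumes suggest the diagram doesn't fit your molecular weights or buffer. A smaller layer at 34%, with pellet solids that track overall PEG, points to mixing.

If you need still less swelling, use shorter PEG arms or an eight-arm macromer of the same total molecular weight.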